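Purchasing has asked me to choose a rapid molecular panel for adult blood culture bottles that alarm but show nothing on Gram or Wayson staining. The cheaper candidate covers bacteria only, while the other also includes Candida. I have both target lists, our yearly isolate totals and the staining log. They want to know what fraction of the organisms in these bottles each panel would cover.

These bottles reach me through two filters, which remove most bacteria but let yeasts through disproportionately. Scoring panels against yearly totals would therefore flatter the cheaper one. It could lack targets for about half the organisms, mainly Candida albicans.

That figure may not transfer between hospitals, so I'll use our log. For each group, I'll multiply its yearly total by the fraction Gram missed, then by the fraction of those Wayson also missed. A panel's coverage is the sum of these products for its targets, divided by the sum for all groups.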